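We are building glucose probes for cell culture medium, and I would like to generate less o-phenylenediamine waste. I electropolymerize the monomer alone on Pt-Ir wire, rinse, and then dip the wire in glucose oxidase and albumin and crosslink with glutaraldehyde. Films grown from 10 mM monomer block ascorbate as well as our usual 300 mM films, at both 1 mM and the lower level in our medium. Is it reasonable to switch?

Go ahead with 10 mM and calibrate the finished probes as usual. Dilute monomer can sharply reduce active enzyme loading when glucose oxidase is trapped during film growth, and good blocking then hides the loss. Your enzyme is crosslinked on afterward, so its loading is set by the dipping step. The polymer serves as a barrier, and you have tested that at the relevant concentrations. Experience with these coatings varies between laboratories, so use your routine glucose and ascorbate calibration to confirm that the first batch meets your normal specifications.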